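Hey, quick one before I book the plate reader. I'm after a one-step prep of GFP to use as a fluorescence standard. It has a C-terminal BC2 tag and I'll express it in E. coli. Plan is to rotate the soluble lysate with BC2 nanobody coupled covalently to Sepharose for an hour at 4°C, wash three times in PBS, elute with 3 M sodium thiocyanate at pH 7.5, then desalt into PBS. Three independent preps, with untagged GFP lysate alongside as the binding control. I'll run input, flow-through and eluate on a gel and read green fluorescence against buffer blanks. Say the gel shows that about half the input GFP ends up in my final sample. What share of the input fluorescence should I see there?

Half the protein gives half the fluorescence only if each recovered molecule is as bright as one in the input. A denaturing gel counts folded and unfolded GFP alike, whereas the plate reader counts only molecules with an intact barrel around a mature chromophore. Any immature GFP already in the lysate should roughly cancel, since the tag captures it too. Damage during elution will not cancel, because only the eluate meets thiocyanate, and the untagged control tests binding alone.

The main question is therefore what 3 M thiocyanate does. GFP is unusually slow to unfold, and neutral pH helps it. However, thiocyanate is among the strongest chaotropic anions, and this concentration is being used precisely because it disrupts a tight interaction built from backbone hydrogen bonds and hydrophobic contacts, much like those holding the barrel together. Substantial loss of fluorescence is plausible during elution and handling. Desalting removes direct quenching by the anion, but ordinary GFP that has unfolded often refolds incompletely, and soluble dark protein still gives a normal band. Losing even a third of the brightness would reduce recovery from 50% to about 33% and spoil a standard calibrated by mass. A superfolder variant and very brief exposure would improve the odds.

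Lysate background and absorption also differ from the buffer blank, but these should be small for well-expressed GFP after dilution.

The likeliest result is clearly less than half of the input fluorescence, after correcting for volumes, with the exact share depending on the variant and contact time. Before booking, hold some lysate in 3 M thiocyanate for the intended time, desalt it, and compare it with a PBS-treated aliquot desalted identically. The fraction of fluorescence retained, multiplied by 50%, predicts the recovery. For a standard, the safer route is to elute with free BC2 peptide in PBS and then desalt, which should keep fluorescence recovery close to protein recovery.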